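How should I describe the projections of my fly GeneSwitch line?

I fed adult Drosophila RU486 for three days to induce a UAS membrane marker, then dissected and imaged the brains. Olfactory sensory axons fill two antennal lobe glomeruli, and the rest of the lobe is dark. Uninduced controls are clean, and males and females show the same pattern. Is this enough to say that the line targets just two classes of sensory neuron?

So far you can say that this marker detects axons in two glomeruli, and that additional classes may express the driver. A dark glomerulus could also belong to neurons in which your UAS insertion expresses weakly, or in which too little marker reaches the terminals. Both sexes could share that problem. Your uninduced controls test for leak, so they cannot reveal missed cells.

Two crosses matter most. First, put the same marker under a broad sensory driver, such as Orco-GAL4 for the Orco-expressing classes. Any expected glomerulus that stays dark is one you cannot exclude with this marker. Second, cross your GeneSwitch line to a different reporter at another landing site, with the same age, RU486 concentration and feeding period.

If extra glomeruli appear, look for labeled somata in the antennae or palps and fibers entering through the nerves. Labeled local interneurons can otherwise pass for sensory input. Count traceable projections as real even when only one reporter shows them.

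Your pattern may well survive. If this insertion has already been validated in the other classes, the extra crosses are less pressing.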